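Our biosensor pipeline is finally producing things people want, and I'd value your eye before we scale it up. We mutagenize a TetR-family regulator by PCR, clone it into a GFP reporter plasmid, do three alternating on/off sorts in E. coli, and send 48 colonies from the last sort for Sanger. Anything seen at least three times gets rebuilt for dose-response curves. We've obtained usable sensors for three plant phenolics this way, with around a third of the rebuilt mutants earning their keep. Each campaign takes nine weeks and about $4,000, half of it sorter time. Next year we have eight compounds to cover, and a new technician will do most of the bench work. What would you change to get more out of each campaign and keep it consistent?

I'd replace the 48 Sanger reads with deep sequencing of the starting library and every sorted pool. Requiring three sightings favors clones that started abundant or grow quickly, and probably misses better, rarer sensors. Even when the template sequences cleanly, a minor variant or early PCR error can be common before the first sort. Rank on enrichment over the starting library instead, using reads that span the gene, or linked barcodes, to keep mutations connected. Multiplexed, this typically costs several hundred dollars per campaign. Try it first on any frozen pools from your three successes, which could also show whether two sorts would suffice.

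Next, screen before rebuilding. Test one or two plates of colonies with and without ligand, run eight-point curves on the best dozen, and move only the top few into fresh backbone to exclude reporter mutations. Synthesize any strongly enriched variants you didn't pick.

For eight compounds, make one large library, clear it of leaky clones once, and freeze single-use aliquots. Run two or three compounds per sorter booking with a shared no-ligand control, and cross-test hits against all eight. If a compound yields nothing, mutagenize your closest existing sensor or saturate the binding pocket.

Give the technician a protocol fixing induction density, timing, solvent concentration and pass criteria, with gates set against the parent and a known sensor each session. Sort at least tenfold more cells than the pool has variants, and freeze every pool. Including one solved compound in the first batch checks both training and workflow.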